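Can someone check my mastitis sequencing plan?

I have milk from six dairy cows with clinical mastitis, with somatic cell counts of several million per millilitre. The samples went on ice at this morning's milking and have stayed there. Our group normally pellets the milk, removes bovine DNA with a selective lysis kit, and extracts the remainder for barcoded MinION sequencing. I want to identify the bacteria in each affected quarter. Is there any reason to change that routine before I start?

No, your routine suits these samples. The time to drop host depletion is when incubation has already done the enriching, as with a positive blood culture. That broth generally contains more microbial than host DNA, so depletion improves useful output just 1.6-fold or so and can leave an extract that sequences badly.

Your milk has been on ice since collection, so it has had no such growth step. At those cell counts, expect cow DNA to swamp the bacterial DNA. The most you can gain is 1/(1−h), with h being the bovine fraction of bases. If h were 0.95, that would be twentyfold, and your fraction may well be higher. That is worth the extra handling.

I would work in this order:

1. Set aside some milk for plating, and include a sterile buffer blank with the six samples.
2. Centrifuge, remove the fat and supernatant, and wash the pellet, since milk fat and protein interfere with extraction.
3. Run the selective lysis and nuclease treatment according to your kit's instructions.
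4. Recover the bacteria, stop the nuclease as directed, and extract with a lysis step strong enough for staphylococci and streptococci.
5. Quantify with a fluorometer. Where there is enough DNA for meaningful absorbance readings, look at both A260/230 and A260/280. Clean dirty extracts with beads, and withhold any that stay dirty, as they could affect the whole pool.
6. Build barcoded libraries, switching to a PCR-based kit if yields are too small for your usual one. Keep an eye on pore activity once they are loaded.
7. Map away the surviving bovine reads, classify the others, and judge each identification against the blank and your plates.

Recovery varies by species, and bacteria damaged by antibiotics can be lost during depletion. If a plate grows something your reads missed, spike that isolate into milk and check whether it survives the preparation.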